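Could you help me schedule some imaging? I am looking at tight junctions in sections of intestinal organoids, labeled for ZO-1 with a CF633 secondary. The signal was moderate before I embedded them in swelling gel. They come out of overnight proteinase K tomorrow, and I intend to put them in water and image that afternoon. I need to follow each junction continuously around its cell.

Move the booking back at least four days. Gelation and digestion cost fluorescence, and swelling dilutes the remainder roughly thirtyfold, so continuous junctions could look broken. Wash out the protease with PBS, repeat the ZO-1 primary at its original concentration and duration, wash, and repeat the secondary. Then wash and expand. Digested tissue can still offer epitopes or primary fragments to bind. The benefit is only qualitatively established, in bee brain, so check yours against a once-stained gel and a control that never receives primary.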